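When HIV-1 proviruses from human CD4 cells are pre-amplified and tagged with unique molecular identifiers (UMIs), four ten-cycle PCR rounds with cleanups yield enough DNA for nanopore sequencing and retain bands from 700 bp to 10 kb. The median length of distinct proviruses is similar to that from limiting dilution. Assuming that short products must take over would cost you scarce material in size fractionation, or many wells in limiting dilution.

Splitting the PCR possibly restrains short products, but long extensions and size-selective cleanup could instead explain why long ones survive. The schedule's established advantage is yield, so follow the whole recipe.

1. Pre-amplify 500 ng of DNA with LongAmp Taq and outer primers for six cycles, then clean up. Four or fewer cycles are unreliable when targets are rare.
2. Tag both ends in two cycles with nested primers carrying UMIs and universal tails. One way to clean the product is with 0.9× beads in a buffer favoring fragments above 1.5–2 kb.
3. Amplify with universal primers in four ten-cycle rounds. Workable settings are ten-minute extensions at 65°C, 1.0× bead cleanups, and transfer of 10 µl of each 30 µl eluate into fresh mix.
4. Sequence, group reads by UMI pair, discard chimeric pairings, and require at least 15 reads per group for about 99.9% accuracy. Sequence recovery below 1.5 kb is not established.
5. Merge duplicates, because pre-amplification gives one template several UMIs. One workable rule merges similarly sized sequences above 99.5% identity, although this can also combine nearly identical proviruses.

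Expect to recover about a tenth of input copies. Deduplication hides unequal amplification, so do not read abundance from read counts. Only recurrence across independent reactions indicates that a sequence had several original copies, and six reactions per sample is one workable choice.

Limiting dilution remains better for counting identical copies. It removes competition between templates, but long-range PCR still favors short proviruses, so neither method gives unbiased proportions of short and full-length genomes.

For other targets or polymerases, first divide a tagged sample containing known long and short templates between four ten-cycle rounds and one 40-cycle run. Compare yields and bands, and use the simplest schedule that gives enough DNA with long products. If neither does, try limiting dilution first.

For mixed-length HIV-1 proviruses, keep the sample unfractionated, expect long products to survive, and amplify in four ten-cycle rounds with cleanups between them.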